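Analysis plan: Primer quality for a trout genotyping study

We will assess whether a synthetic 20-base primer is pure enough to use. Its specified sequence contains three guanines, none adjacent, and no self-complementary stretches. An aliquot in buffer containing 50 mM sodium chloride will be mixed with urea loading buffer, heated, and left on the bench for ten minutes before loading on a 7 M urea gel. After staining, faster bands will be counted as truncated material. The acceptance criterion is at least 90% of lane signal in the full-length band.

Bands below a synthetic primer arise mainly when chains fail to extend during synthesis, leaving shorter molecules that move faster through the gel. Reading position as length is valid provided the strands run unfolded.

That condition can fail for some guanine-rich DNA. Salt in the sample allows those strands to fold as they cool, and they keep their compact shape in 7 M urea, so full-length material appears short. A guanine-rich oligonucleotide or a pool of unknown sequences would call for desalting and loading straight after heating.

This primer has a known sequence with only three isolated guanines. It lacks the guanine runs needed for that fold, and it has no self-complementary region to form a stable hairpin. Neither the sodium nor the ten-minute pause gives reason to alter the preparation.

We will therefore heat, cool and load as planned, beside a size ladder. From an unsaturated image, we will subtract background and divide the full-length signal by the total lane signal. We will accept the primer at 90% or above and otherwise order a purified replacement.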